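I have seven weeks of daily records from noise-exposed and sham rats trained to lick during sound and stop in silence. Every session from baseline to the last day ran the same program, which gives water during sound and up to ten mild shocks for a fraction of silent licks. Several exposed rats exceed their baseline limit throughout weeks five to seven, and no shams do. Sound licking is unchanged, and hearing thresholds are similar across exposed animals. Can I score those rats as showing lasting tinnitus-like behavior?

Yes, use the baseline limit as planned. That comparison becomes misleading when shock is withdrawn after exposure, because suppression weakens and rats lick in silence whether or not they hear anything. Your program delivered the same limited punishment throughout, so baseline and follow-up are comparable, as your steady shams confirm.

For each rat, divide silent licks by silent trials, separately for each preceding sound band. Score the behavior as lasting when at least one band consistently exceeds the upper limit of four stable baseline sessions during weeks five through seven.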